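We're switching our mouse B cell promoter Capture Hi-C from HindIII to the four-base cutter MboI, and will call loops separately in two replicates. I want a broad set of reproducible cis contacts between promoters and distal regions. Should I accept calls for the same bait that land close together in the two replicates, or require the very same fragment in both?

Accept nearby calls. MboI peaks also recur on neighbouring fragments, so requiring identity understates reproducibility. Exact overlap depends heavily on the caller, and more overlap needn't mean better loops. Begin with 20 kb, which recovers only some unmatched calls and won't resolve individual enhancers. Experience differs between labs, so rerun the comparison after shuffling one replicate, keeping its calls per bait and bait-distance distribution. Fall back on identical fragments if the gains look alike. If the real gain is clearly larger, choose the tightest window that keeps most of it.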